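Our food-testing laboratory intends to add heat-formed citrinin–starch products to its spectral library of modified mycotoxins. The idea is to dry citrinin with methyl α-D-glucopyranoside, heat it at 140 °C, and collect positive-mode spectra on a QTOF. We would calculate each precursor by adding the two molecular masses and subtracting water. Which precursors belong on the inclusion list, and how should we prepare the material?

Work backward from what reaches the instrument. Starch is analyzed after digestion, so library entries should describe citrinin products carrying glucose or a short sugar chain. Methyl glucoside is a poor source of spectra: it promotes citrinin loss, but identifiable conjugates appear only in traces, if at all. Starch digests supply detectable ones.

Now derive the masses. Citrinin, C₁₃H₁₄O₅, plus glucose, C₆H₁₂O₆, minus water gives the intact ester, with [M+H]⁺ at 413.1442. In reactions with glucose, that signal is about a hundred times weaker than the main product's, so continue the calculation.

- Removing CO₂ (43.9898) gives C₁₈H₂₄O₈ at **369.1544**, the leading signal in starch digests.
- Removing another water (18.0106) gives C₁₈H₂₂O₇ at **351.1438**, which leads with glucose or sucrose.
- Adding a glucose residue (162.0528) to the 369 product gives C₂₄H₃₄O₁₃ at **531.2072**.

To obtain the spectra, follow these steps.

1. Combine 200 µL citrinin (1 mg/mL in acetonitrile) with 100 mg soluble starch and 100 µL water. Let it dry overnight, then heat it open for an hour at 140 °C.
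2. Prepare heated citrinin, heated starch, and heated starch to which equal citrinin is added right before digestion.
3. Treat each with 100 µL heat-stable α-amylase and 2 mL water for half an hour at 95 °C.
4. Transfer 200 µL cooled supernatant into 800 µL acetonitrile, centrifuge (15,000 g, 10 minutes), and add water to reach 40% acetonitrile.
5. Acquire reversed-phase data. Require agreement within 5 ppm, retention shorter than citrinin's, over twice the starch blank's response, and no match in heated citrinin. Expect a 207.10 fragment from both glucose products.
6. Label entries as formed during heating only if 369 and 531 are found mainly in the co-heated preparation. If the late addition matches it, try a wash to remove free citrinin before digesting. If both are empty, test detection with 20 µg citrinin and 200 µg glucose, heated dry and sealed for 10 minutes at 160 °C.

As the structures are tentative, file the accepted spectra by formula, retention time and fragments.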